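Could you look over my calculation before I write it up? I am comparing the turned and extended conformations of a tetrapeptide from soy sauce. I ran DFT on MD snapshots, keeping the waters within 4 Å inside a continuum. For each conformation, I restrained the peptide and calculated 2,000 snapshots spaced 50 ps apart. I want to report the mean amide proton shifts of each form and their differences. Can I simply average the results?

Each snapshot freezes one water arrangement, which pushes its calculated shifts up or down. With only about five snapshots per state, that scatter can bury conformational differences, making continuum solvent alone preferable. You have 2,000 well-spaced arrangements per conformation, so it averages out of your means.

Go ahead and keep the waters, which improve absolute amide proton shifts. Average each set, subtract the means, and report standard errors. Labs report mixed results with solvent models, so confirm that the two halves of each run give matching averages.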